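Seeing low weight and high stress hormone in separated, early-weaned mouse pups, a hasty reader blames the loss of their mother. But those changes appear on recovery gel and largely vanish on moistened chow. The gel, low in protein and lacking vitamins, possibly leaves the pups malnourished.

The same reader, finding no detectable rise in protein synthesis when mouse muscle is stretched in simple buffer, decides that stretch does nothing. In complete medium, synthesis rises, although the responsible ingredient is unknown. Each time, food that looked sufficient may have limited performance while something else got the blame.

**Exercise**

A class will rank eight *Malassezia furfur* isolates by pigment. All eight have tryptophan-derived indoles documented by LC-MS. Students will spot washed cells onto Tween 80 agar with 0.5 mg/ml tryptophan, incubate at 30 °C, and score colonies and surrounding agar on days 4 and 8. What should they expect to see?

**Solution**

The plan compares productive ability on a pared-down medium. Under such conditions, output can reflect tolerance of a shortage as much as capacity. The agar stands where the gel and buffer stood, and browning corresponds to weight gain or protein synthesis. Expect that some isolates may darken while others stay misleadingly pale. The parallels cannot tell us which, or how many.

Tween 80 agar is known to underestimate some capable strains at this dose, possibly because it has no added sulfur. A complete medium is not the answer here, however, since pigmentation is greatest when tryptophan provides the nitrogen alongside separate carbon. The class should use peptone-free mDixon, or a glucose, salts and lipid medium containing 0.5 g/l MgSO4, with 0, 0.1, 0.25 and 0.5 mg/ml tryptophan. They should rank before colour saturates, and retest every pale isolate on the other base for about ten days.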